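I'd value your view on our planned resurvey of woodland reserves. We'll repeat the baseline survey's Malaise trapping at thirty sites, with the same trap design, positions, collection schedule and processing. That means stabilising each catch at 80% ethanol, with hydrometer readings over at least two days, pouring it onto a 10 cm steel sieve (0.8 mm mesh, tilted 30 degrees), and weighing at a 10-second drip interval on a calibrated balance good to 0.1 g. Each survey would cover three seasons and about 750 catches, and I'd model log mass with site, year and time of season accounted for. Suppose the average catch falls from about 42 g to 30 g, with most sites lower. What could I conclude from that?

Going from 42 g to 30 g is a loss of 12 g per catch, or about 29%. These are wet weights, so my first thought is how much of that could be ethanol clinging to the insects. You stabilise the concentration, which fixes the liquid's density and surface tension, and you drain on the same sieve at the same angle to the same drip rate. A drop weighs a few hundredths of a gram, so at one drop every ten seconds, even misjudging the endpoint by a full minute changes the reading by only about 0.2 g.

Suppose retention still varied by a gram or two between weighings. That scatter would go in both directions and contribute very little to a mean of 750 catches. The liquid that always remains is present in both surveys and scales roughly with catch size, so it largely cancels in the ratio. To explain your result, the baseline catches would each need to have held about 14 mL more liquid under an identical procedure, which isn't plausible.

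Beyond the weighing, you are comparing the same positions on the same schedule, three seasons per survey dampen the influence of one odd year, and the fall is shared by most sites. Provided the model's interval excludes no change, you could conclude that flying insect biomass in these reserves is about 30% lower than at baseline, and that the decline is widespread.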